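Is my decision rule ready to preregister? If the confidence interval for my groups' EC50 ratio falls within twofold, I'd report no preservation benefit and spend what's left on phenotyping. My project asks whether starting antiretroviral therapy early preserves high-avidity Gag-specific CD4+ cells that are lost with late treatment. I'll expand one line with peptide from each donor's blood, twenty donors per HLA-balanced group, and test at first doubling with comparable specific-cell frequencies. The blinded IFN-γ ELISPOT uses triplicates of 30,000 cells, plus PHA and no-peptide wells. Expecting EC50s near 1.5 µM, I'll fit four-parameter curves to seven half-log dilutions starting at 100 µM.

An ELISPOT well counts cells that secrete IFN-γ at a given peptide dose, and the fitted EC50 marks the midpoint between that curve's floor and ceiling. The claim concerns whether a particularly sensitive subset survives in the donor. To connect them, those cells must persist through culture, produce spots, and move the midpoint.

Testing at first doubling limits culture selection, though it cannot eliminate it. Comparable specific-cell frequencies and HLA balance address two obvious sources of group bias, while PHA and no-peptide wells reveal unresponsive lines and background. But would preserved cells move the midpoint?

Seven half-log dilutions from 100 µM end at 0.1 µM. That brackets the expected 1.5 µM, yet cells responding around 0.01 µM would be almost fully active in every peptide well. They would raise the floor, which a four-parameter fit absorbs into its lower asymptote, leaving the EC50 nearly unchanged.

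Would fixing the floor at background rescue the rule? Suppose early treatment preserves a highly sensitive fifth of the responders, late treatment loses them all, and the remainder have an EC50 of 1.5 µM with a slope of one. The early group reaches half its maximum when 37.5 percent of that remainder respond, at 0.9 µM. Complete loss of the subset thus produces only about a 1.7-fold shift. With a free floor it produces almost none, so twenty donors per group could yield an interval within twofold even though your hypothesis is true.

The subset's real size is unknown, but your rule is safe only if it is large enough to shift the whole curve. Otherwise you risk reporting its absence from a statistic that barely responds to it.

Do not preregister the rule as written. Extend the dilutions to about 0.1 nM and make the primary endpoint the background-subtracted response at a prespecified low dose, as a fraction of the maximal response. Keep EC50 secondary, and report no preservation benefit in these lines only if the interval for the group difference in that fraction excludes the smallest benefit you would consider meaningful.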